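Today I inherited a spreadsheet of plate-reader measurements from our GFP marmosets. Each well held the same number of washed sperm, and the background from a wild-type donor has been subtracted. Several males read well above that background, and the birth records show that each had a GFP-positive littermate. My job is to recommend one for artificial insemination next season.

These wells measure light, and I need evidence of inheritance. A marmoset carrying his sibling's blood cells can have fluorescent sperm without detectable transgene in them. The evidence is slim, but I can check each male directly.

I will request transgene PCR, with host-gene and known-genotype controls, on sperm and skin fibroblasts. The cultures must first be frozen, thawed and grown for at least five further days so that borrowed blood cells are depleted. I will recommend only a male positive in both. A double negative is out, however bright his well.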